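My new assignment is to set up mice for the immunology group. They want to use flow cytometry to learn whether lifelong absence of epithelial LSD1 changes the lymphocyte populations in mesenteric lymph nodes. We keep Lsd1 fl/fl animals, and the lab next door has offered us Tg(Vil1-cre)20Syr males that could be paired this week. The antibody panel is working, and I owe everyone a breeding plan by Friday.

I should order Villin-Cre 1000, JAX 021504, and confirm that it deletes completely before I build the cohort. The males next door are the constitutive Robine line, which can leave a tenth to well over a third of the epithelium expressing LSD1. Lymph nodes drain long stretches of gut, so absorption and secreted factors from those normal patches could hide an immune change. I would expect such mice to look well, whereas fully deleted mice gain weight poorly and usually develop diarrhea.

My plan has six steps.

1. I will verify the stock number and cross the new driver to fl/fl mice.
2. I will mate Cre-positive fl/+ offspring to fl/fl mice. About a quarter of the pups should be knockouts and another quarter Cre-negative fl/fl controls.
3. Before scaling up, I will stain several knockouts for LSD1, using Swiss rolls of duodenum, jejunum, ileum and colon. The stroma must stay positive. A PCR band for the deleted allele cannot tell me whether every crypt recombined.
4. For each segment of each mouse, I will compute escape as LSD1-positive crypts over all crypts scored. Nobody knows how much is harmless, so I will require nearly zero and switch drivers if patches keep appearing.
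5. I will record weights from day 14 at the latest, since the lag starts around the move to solid food, and I will watch the stools.
6. When we harvest nodes, I will score escape again and add a lysozyme stain. Complete knockouts lack Paneth cells, so positive crypts would suggest escape.

For an adult cross-check, I can use Villin-CreERT2, giving both genotypes 2 mg of tamoxifen by gavage daily for five days and waiting at least four weeks for existing Paneth cells to disappear. That driver needs its own validation, and its milder phenotype cannot stand in for lifelong loss.

Friday's plan should also say that labs have had mixed results, that compensation is inferred from one gene, and that other strain differences may contribute. Our own pilot staining will decide whether we proceed.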